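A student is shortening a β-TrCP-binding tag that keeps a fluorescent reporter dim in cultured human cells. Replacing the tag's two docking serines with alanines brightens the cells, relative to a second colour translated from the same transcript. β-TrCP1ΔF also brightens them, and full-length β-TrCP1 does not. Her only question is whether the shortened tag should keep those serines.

**When would such results mislead?**

They mislead when offered as proof of ligase dependence, because both perturbations disable one site and could exclude other partners. That claim calls for double knockout with add-back.

**Does that affect her decision?**

It does not. She asks only whether the serines matter, which the mutant tests directly, whatever binds them.

**What should she do?**

She should keep the serines and confirm that the shortened tag still dims the reporter. Labs' findings on ligase dependence are mixed, so any later mechanistic claim needs checking in her cells.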